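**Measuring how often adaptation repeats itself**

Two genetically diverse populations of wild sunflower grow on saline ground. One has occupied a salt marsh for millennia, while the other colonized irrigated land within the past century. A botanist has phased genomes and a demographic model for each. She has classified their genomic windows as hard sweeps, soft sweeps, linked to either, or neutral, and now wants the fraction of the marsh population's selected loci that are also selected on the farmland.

An overlap is meaningful only if targets are detectable in both populations. On the farmland, many favored alleles may be short of fixation. A classifier that has seen only fixed sweeps assigns most partial hard sweeps to linked classes and few to the soft class, however well centered they are. The likely reason is their resemblance to the shoulders of a fixed sweep. Shared targets then appear unique to the marsh.

The remedy is to train on nine classes, adding partial hard and partial soft sweeps and their two linked equivalents. For each population, simulate about 2,000 regions per class under its own history, with its missing sites and mispolarization rate. Use 11 subwindows, with selection central or, for linked classes, in a random flank. Stop partial sweeps at frequencies between 0.20 and 0.99. Then calculate overlap from all four central classes.

Most partial hard sweeps become detectable with little loss elsewhere, although partial soft sweeps remain difficult. Because the evidence is not uniform, verify the gain against the five-class model on held-out simulations.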